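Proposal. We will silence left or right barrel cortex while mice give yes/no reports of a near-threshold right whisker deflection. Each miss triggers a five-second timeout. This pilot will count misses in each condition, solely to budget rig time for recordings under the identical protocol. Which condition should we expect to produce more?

Review. This resembles a comparison that can mislead, in which a manipulation changes two things and only one receives the credit. Besides weakening sensation, silencing one cortex can draw answers toward "no" if contralateral and "yes" if ipsilateral, probably through downstream imbalance. Experience varies between labs, and anyone estimating sensory loss should check whether bilateral silencing cancels such a bias.

The error, however, lies in attributing the misses to sensation, and you need only their number. A miss costs five seconds whatever caused it, and any bias in the pilot belongs in your estimate because the recordings will use the same protocol.

I would expect more misses with left silencing, and your counts will show whether that holds here. Keep the two conditions as proposed, and budget directly from the observed miss rates.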